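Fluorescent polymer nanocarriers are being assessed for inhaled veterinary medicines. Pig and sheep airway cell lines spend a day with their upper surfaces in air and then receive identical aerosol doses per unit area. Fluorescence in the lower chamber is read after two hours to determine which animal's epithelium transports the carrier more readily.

Carriers reach the cells through liquid that each culture makes itself. A volume V (µL) covering area A (cm²) has depth 10V/A µm. Adding the deposited liquid gives total depth h, so dose D (ng/cm²) yields 10D/h µg/mL. Severalfold differences in h therefore change both concentration and travel distance, and early fluorescence may mistake deep liquid for slow cells. Hence, measure V on unrinsed spares before dosing, imaging films thinner than 10 µm. Afterwards, read surface rinses separately from cells and basal medium, early and late. The predicted delay is unproven, so test whether matching depths removes it.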